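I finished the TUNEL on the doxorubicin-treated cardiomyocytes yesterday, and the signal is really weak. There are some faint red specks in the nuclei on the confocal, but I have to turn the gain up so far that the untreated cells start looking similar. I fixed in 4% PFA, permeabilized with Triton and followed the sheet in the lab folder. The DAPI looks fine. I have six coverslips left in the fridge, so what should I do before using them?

Run a DNase positive control and a no-enzyme control before committing the rest, because at present you can't tell failed labelling from very little apoptosis. Those specks may not be TUNEL at all, since doxorubicin collects in nuclei and fluoresces red. A true positive usually fills the nucleus and is obvious at modest gain.

First, check on yesterday's slides that the laser and emission window match the dye, and search widely for rare bright nuclei. Then use two coverslips. Treat one, ideally untreated, with DNase I after permeabilization (about 10 U/mL in buffer with magnesium and calcium, for 20 minutes at room temperature) and label it. Take a doxorubicin coverslip through without TdT, keeping it well away from the DNase.

- If the DNase nuclei are bright, the assay works and you probably have few apoptotic cells, which is my best guess. Cardiomyocytes can be slow to fragment their DNA, and dead ones wash off. Next time, try 0.5 to 2 µM for 24 and 48 hours, with gentle washes.
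- If they are weak, suspect old TdT or a problem with the mix. Check the lab sheet against the manufacturer's insert, including any cobalt, and use fresh enzyme mixed on ice just before use. Label for 60 minutes at 37 °C in a humid box, rinsing in reaction buffer first.
- If fresh reagents still give weak signal, improve access with 0.25 to 0.5% Triton for 15 to 20 minutes. Good DAPI doesn't prove that an enzyme can get in.
- If the no-enzyme coverslip has the same specks, they are drug or autofluorescence. A far-red TUNEL label largely avoids both.

Keep the other four in PBS at 4 °C in the dark, and aim to use them within a week or so. If TUNEL works but stays negative, use a treated and untreated pair for cleaved caspase-3 or γH2AX to check for earlier apoptosis or drug damage.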